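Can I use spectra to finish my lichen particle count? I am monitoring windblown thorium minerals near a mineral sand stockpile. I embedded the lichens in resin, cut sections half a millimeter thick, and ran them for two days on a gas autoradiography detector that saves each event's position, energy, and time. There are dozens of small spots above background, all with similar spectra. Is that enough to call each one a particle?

No, because artifacts can have much the same spectra as grains. Your sections are well over 100 µm thick, so surface air pockets could produce weak spots without any radioactivity. Shifting the sample would simply shift them too.

Use your recorded times. Split the whole run into about 25 equal bins and graph each spot's share of counts per bin. Thorium minerals should give a flat trace. Hours of growth followed by a plateau suggest an air pocket, and a decline suggests dust or electronics. Check bright spots too, and leave sparse traces undecided.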